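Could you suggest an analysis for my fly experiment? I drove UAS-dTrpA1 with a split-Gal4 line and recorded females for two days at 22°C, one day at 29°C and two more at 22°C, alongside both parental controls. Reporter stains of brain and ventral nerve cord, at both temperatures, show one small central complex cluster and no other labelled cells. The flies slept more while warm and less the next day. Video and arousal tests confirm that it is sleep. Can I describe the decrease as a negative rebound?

A hasty comparison with baseline alone would credit your neurons with whatever warming and cooling do to any fly, so the parental controls must enter the calculation.

A further worry arises when a driver also labels the ventral nerve cord. Brain cells can then induce sleep while cord cells cause the later drop, and you would repeat with tsh-Gal80 to see which phase survives. Your stains cover the cord and show only the brain cluster. There is no cord expression to remove, so go ahead with the flies you have.

1. Subtract each fly's baseline sleep from its sleep on the warm day and on each recovery day, matching clock hours.
2. For each day, subtract the mean control change from the mean experimental change, taking each parent in turn.
3. Report both phases with confidence intervals.

If the decrease holds against both parents, describe it as a negative rebound following activation of this cluster. That is consistent with discharged sleep pressure, although the sequence alone does not prove the mechanism.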